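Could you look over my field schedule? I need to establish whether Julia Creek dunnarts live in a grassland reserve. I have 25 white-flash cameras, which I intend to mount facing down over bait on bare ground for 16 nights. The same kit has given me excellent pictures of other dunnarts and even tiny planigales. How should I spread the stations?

Change the equipment before settling the layout. That arrangement can photograph other small mammals readily while missing resident Julia Creek dunnarts. Expect roughly a tenth of the nightly detections that box traps would give, whatever your success with relatives.

First, get rates for this species on occupied ground. Findings differ between labs, so check by alternating cameras and traps there, with camera bait removed during trapping. For each method, p is independent detections divided by working trap-nights.

Next, calculate your chance of any detection, P = 1 − (1 − p)^n. At a provisional p of 0.0005, your 400 camera-nights give under one chance in five. Repeat this using the Poisson limits on your count.

Unless your check favours cameras, set 100 Elliott traps 50 m apart, baited with peanut butter and bacon, for seven nights in the cool, dry season. Cover several sites and sessions, because one session can fail. Reconsider cameras if rats saturate the traps.

Finally, report P with every blank result, and call it inconclusive when P is low.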